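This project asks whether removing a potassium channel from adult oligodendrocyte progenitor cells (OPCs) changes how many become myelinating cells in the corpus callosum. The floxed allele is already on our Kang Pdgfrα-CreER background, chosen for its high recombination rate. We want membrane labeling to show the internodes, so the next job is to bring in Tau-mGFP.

1. Trace with Rivers Pdgfrα-CreERT2. Kang, though specific with Rosa26-YFP, can activate Tau-mGFP too widely to distinguish cells, even after one tamoxifen dose.
2. Pilot at days 7 and 30 with vehicle and Cre-negative controls, because evidence on these pairings is thin. Require resolvable cells.
3. Stain for PDGFRα, because some OPCs are labeled alongside their progeny.
4. Confirm using Kang without Tau-mGFP, since Rivers misses about half of OPCs. Supply EdU water (0.2 mg/mL) from day 7 for about 24 days, check that nearly all OPCs incorporate it, and compare EdU-positive, CC1-positive cell densities.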